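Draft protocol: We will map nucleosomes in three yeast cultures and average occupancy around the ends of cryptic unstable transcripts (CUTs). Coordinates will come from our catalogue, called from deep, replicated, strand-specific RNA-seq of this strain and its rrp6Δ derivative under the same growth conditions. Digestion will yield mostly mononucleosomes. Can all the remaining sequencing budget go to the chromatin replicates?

Comments: Averaging over a ready-made list can pass off a subgroup's trait as everyone's. In reward-search tasks, a few people who copy a demonstration wholesale make the entire group seem forgetful.

For that to arise through doubtful membership, the list must contain entries unverified in your conditions. Array catalogues do: about a fifth of their CUTs lack confirmed stabilisation without Rrp6 and, probably through misclassification, dominate the 3′ dip. Those lists need retesting and splitting. Yours was selected by that very test, with sensitive, matching data, so revalidation is unnecessary.

1. Spend the remaining budget on the three chromatin replicates.
2. Average over the whole catalogue in unscaled 500 bp windows around each end.
3. Report the mean profile and the variation between cultures.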